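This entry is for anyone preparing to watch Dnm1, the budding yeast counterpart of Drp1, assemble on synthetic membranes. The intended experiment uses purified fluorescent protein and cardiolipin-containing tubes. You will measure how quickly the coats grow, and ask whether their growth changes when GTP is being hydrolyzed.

The customary route is to put a maleimide dye on native cysteines and accept the product if it decorates membranes. However, a protein can bind without being active. With purified human Drp1 isoform 3 on cardiolipin, roughly one Alexa 488 maleimide per monomer all but removes lipid-stimulated GTPase activity, and GFP at either end impairs it. Results differ among labs even for that protein. Whether Dnm1 suffers equally is unproven, so use the human conditions below as a starting point.

1. **Choose another label.** Try C-terminal mEGFP first, watching its solubility. N-terminal mEGFP is also a candidate, as is BODIPY-FL iodoacetamide at about two dyes per monomer, which can preserve Drp1's stimulated activity but raises its basal rate.
2. **Centrifuge each preparation.** Aggregates distort concentrations and can resemble coats.
3. **Keep unlabeled protein out of the probe's tests.** This is the most important step, because a mixture can look healthy when the probe is not. Run wild type separately, and include mock-labeled protein for any dye.
4. **Measure stimulation.** Use 1 µM protein and 1 mM GTP in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂ at 37 °C. Compare phosphate release by malachite green with and without 100 µM lipid (100 nm liposomes, 25:75 cardiolipin:DOPC). If wild-type Dnm1 doesn't respond, adjust the conditions before judging probes.
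5. **Measure binding.** Wash tubes containing 25 mol% cardiolipin after ten minutes with the probe, so that only bound protein remains.
6. **Set up imaging.** Begin at 25 °C with 0.5 µM each of fusion and unlabeled Dnm1, preassemble with GMP-PNP, and add 1 mM GTP. Compare tube remodeling with unlabeled protein at matched radii, since width affects the outcome.

Collect growth rates with a probe that passes both steps 4 and 5.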